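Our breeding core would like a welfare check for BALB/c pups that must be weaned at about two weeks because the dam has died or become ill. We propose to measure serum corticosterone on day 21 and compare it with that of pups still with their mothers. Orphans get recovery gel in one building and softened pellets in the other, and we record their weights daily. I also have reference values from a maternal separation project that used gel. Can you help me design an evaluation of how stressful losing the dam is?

Treat the two buildings' feeding routines as different treatments. In separated, early-weaned mice, low-protein, vitamin-free gel alone tends to lower weight and raise corticosterone, while moistened chow leaves both near normal. Pooling your orphans could therefore make a feeding problem look like the stress of losing a mother. That evidence comes from C57BL/6J pups, so you will need to check it in BALB/c.

1. Read the gel's composition sheet, and record the formulation, amount, feeding days and any access to pellets. Some gels are complete foods, and their effect on this outcome is untested.

2. Since your purpose is welfare, give future orphans moistened complete chow in both buildings. Do not replace it with recovery gel when a pup grows slowly.

3. Agree on humane endpoints that include failure to gain weight. Record chow given to any pup already on gel as a treatment change, and analyze those animals separately.

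4. Set aside the reference effect. It combines separation, early weaning and possibly malnutrition, and scaling it down will not predict a chow-fed response that may be zero.

5. Pilot several chow-fed orphan litters against several dam-reared litters from the same building, sampled at the same time of day. This measures early loss of the dam and says nothing about repeated daily separation.

6. Take each litter's mean and find the standard deviation of those means. You need roughly 16 × (SD/difference)² litters per group for 80% power at two-sided α = 0.05. If the pilot difference is close to zero, choose another outcome.

7. Plot corticosterone against weight within each diet and sex, including any gel-fed litters already on hand. High values confined to underweight pups point toward nutrition, although they do not prove it.

Expect little or no resting rise on chow. Normal values would not establish that the orphans are unaffected, so consider behavior or stress reactivity alongside growth in your welfare check.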